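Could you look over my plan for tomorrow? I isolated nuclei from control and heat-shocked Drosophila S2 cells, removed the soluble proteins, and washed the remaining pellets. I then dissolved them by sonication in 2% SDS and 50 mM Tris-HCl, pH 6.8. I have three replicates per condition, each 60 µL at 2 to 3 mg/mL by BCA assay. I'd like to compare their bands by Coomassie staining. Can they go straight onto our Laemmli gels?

Your pellets are dissolved in SDS and dilute Tris, both of which are already ingredients of Laemmli sample buffer. You can therefore run an ordinary gel.

Insoluble nuclear fractions need special handling when they have been dissolved in guanidinium chloride, which forms a solid with dodecyl sulfate and upsets stacking. That is when you would match samples at about 3 M and pause the run to rinse the wells and renew the buffer. Your preparation contains no guanidinium, so those steps would gain you nothing.

Adjust an aliquot of each replicate to 2 mg/mL with your SDS and Tris solution. Combine 12 µL with 3 µL of reducing 5× Laemmli buffer, heat at 95 °C for five minutes, and spin briefly. Load the whole mixture, which gives 24 µg per lane, and put all six samples on one gel beside a ladder. Run at your usual voltage without interruption until the dye nears the bottom. After staining, look for differences that hold across all three replicates.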